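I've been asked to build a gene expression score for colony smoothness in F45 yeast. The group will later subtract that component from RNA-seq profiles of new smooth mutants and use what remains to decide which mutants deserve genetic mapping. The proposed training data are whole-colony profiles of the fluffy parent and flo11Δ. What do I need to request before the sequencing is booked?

Whatever goes into this score will be removed from every mutant, so the training strain matters more than the fitting. Deleting FLO11 changes expression extensively, including repression of TEC1, MGA1 and FLO10. Deleting CIS3 also smooths F45 but changes little. If I train on flo11Δ alone, I'll subtract responses that smoothness isn't sufficient to produce, and we could pass over interesting mutants.

I need two independent isolates of each deletion, grown beside the parent and mutants for four days on YPD with 2% glucose. After confirming smoothness, I'll get replicate whole-colony profiles and compare fold-change sizes among each mutant's strongest responders. Only changes of similar size and direction across the smooth strains qualify as candidates for the score. Those shared just with flo11Δ stay in the remainder, annotated as reproduced by FLO11 deletion.

I can't say whether signaling feedback or cell packing separates the deletions. If it's packing, my score could undercount internal architecture. I'll call it a visible smoothness score, set its weights from cis3Δ, and request those strains today.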